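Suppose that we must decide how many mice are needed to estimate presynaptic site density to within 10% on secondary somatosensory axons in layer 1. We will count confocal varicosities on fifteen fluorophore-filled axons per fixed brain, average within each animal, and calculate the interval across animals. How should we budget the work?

The familiar objection, treating axons as independent replicates, is answered by averaging within animals.

Less obviously, every observation rests on an external shape. Unrelated objects sharing that shape enter each sample, so replication never averages them away. Similarly, counting more paired shells cannot reveal which are properly fused plant geminivirus particles and which merely lie together.

Here the false pairs are swellings without synapses, perhaps a third of the count on limited evidence. Extra mice could simply tighten the interval around an inflated value.

Varicosity counts can also miss synapses between swellings, and the errors need not cancel. Since laboratories' results conflict, budget first for correlated electron microscopy of your own axons. Measure the synaptic fraction of swellings, p, and the optically detected fraction of sites, s. Multiply raw density by p/s, and choose animal numbers with both uncertainties included. Without calibration, drop the 10% claim and report varicosity density with a sensitivity range for both errors.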